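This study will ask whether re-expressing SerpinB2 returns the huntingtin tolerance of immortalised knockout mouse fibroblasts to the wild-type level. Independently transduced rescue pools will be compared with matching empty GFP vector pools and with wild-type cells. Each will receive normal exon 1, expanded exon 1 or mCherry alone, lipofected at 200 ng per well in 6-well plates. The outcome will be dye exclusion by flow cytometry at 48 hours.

The primary measure will be each construct's viability divided by the mean viability of reagent-only wells from the same pool or line in the same run. Both control plasmids will be analysed as outcomes in this way.

Neither control is a suitable denominator across these lines. Normal exon 1 is roughly as toxic as expanded exon 1 in SerpinB2-knockout fibroblasts, and mCherry alone harms empty-vector knockouts while sparing restored cells. Ratios to either would remove shared toxicity and understate rescue.

Floating and adherent cells will be pooled. No mCherry gate will be applied to the viability measure, because the baseline wells have no tag. Since untransfected cells dilute toxicity, runs will qualify only if transfection is comparable between lines and sufficient to expose a loss.

Expanded-to-normal ratios at similar expression will serve only to estimate the expansion's added effect within a line, and will appear beside the control values. Rescue will be judged by comparing the primary measure among restored, empty-vector and wild-type cells, separately for all three plasmids.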